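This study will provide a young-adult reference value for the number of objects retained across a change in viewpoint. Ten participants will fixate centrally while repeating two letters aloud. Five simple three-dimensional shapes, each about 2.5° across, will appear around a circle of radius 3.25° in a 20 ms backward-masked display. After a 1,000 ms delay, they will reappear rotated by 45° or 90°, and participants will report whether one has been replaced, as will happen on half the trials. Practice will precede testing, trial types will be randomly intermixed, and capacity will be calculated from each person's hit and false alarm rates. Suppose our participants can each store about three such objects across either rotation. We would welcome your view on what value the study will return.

For an object to count in your estimate, it must be perceived, consolidated into memory, held for a second and matched to its rotated version. Your shapes are large and close enough to fixation that acuity should cost little, and the letter repetition should prevent much verbal recoding.

The serious loss comes at consolidation. A brief unmasked display leaves a sensory trace that can still be read, but your mask cuts that short after 20 ms. Even simple colours take roughly 50 ms per item to enter working memory, and three-dimensional shapes are unlikely to be faster. Filling a three-object store would therefore take roughly 150 ms or more, several times what you allow, assuming the mask follows immediately. Most shapes will be erased before they are stored, and practice is unlikely to close that gap.

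Whatever gets through should survive the delay. Rotation could cause matching errors, but your supposed capacity of three already allows for that. The formula then treats an object that was never encoded exactly like one that could not be retained. With three of five stored, participants would detect about 60% of replacements before guessing. With one encoded, they would detect about 20%, and correcting for false alarms cannot recover the difference.

I would expect the study to return roughly one object or fewer at both rotations, with some participants near chance. That would measure encoding from a 20 ms glimpse and substantially understate their capacity of three. Lengthen the display to about 500 ms, keeping the mask if you wish, and pilot a longer duration such as 1,000 ms to confirm that the estimate has levelled off before adopting it as a reference value.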